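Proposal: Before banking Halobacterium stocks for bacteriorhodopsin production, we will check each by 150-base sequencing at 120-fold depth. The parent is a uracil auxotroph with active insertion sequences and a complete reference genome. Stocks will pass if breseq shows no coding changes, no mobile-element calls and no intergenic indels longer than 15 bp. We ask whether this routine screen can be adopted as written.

Review: Most readers would ask whether coverage is adequate, and 120-fold is ample. I am more troubled by a pass mark based on reported size, when the method cannot read through large additions. A threshold protects you only if big changes are recorded as big. Those made of repeated sequence may be recorded as tiny, probably because most of their reads are placed at other copies.

In this organism, an arriving element duplicates about 8–11 bp, comfortably below your limit. A stock with a kilobase inserted into a promoter needed for production could therefore be banked as sound.

The rule against mobile-element calls does not close this gap, since breseq can represent the entire insertion as "(8 bp)1→2". How often such entries are true tandem repeats is unknown, so hold these stocks as probable insertion mutants pending inspection. Release one if reads contain both adjacent copies with unique sequence on each side. Reject it if the flanks run into opposite ends of an element. Where reads are ambiguous, amplify across the site beside the parent, allowing several kilobases of extension, and look for an increase of about 0.5–2 kb.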